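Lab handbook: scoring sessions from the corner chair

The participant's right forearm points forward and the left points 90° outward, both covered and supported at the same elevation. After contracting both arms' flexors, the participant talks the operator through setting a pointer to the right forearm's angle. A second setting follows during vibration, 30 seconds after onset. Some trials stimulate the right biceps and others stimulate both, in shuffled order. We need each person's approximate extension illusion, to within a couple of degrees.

Score the trials as usual and average them for each person. Vibration of the other biceps matters when the forearms lie parallel in front of the body, where it removes about 2–3° of the illusion. This chair holds the left forearm outward at a right angle, so any remaining influence should be well below the precision required.

1. Confirm that baseline settings recovered between trials. Vibration has lingering effects, and a shifted baseline would distort the next score.

2. Express both settings in degrees above horizontal and subtract the vibrated setting from the baseline. This removes constant pointing bias and makes apparent extension positive.

3. Average the right-only and two-arm trials together, without adding a correction. An adjustment meant for parallel forearms would inflate these scores.

4. Report the mean, its spread and the number of trials, so that readers can judge its precision.

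5. Save the posture and trial labels with the result. Evidence on arm alignment is limited, and the labels let anyone compare the two trial types later.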